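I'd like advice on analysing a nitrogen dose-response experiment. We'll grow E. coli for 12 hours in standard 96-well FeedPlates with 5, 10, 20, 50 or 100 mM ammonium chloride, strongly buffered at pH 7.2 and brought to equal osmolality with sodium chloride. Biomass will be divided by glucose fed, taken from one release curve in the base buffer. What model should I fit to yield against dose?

Unequal salt loads would normally be the first objection, but you have balanced osmolality. Before choosing a model, notice that you are treating the supply as constant while changing the solution around its source. If the source responds to that change, the fitted curve blends the equipment's dose response with the organism's.

Your base buffer will increasingly overstate the feed across the lower doses, and by about twofold at the upper ones. You could end up fitting an inhibition term to something the plate is doing.

Measurable release from the standard matrix falls from about 0.2 to 0.1 mg/h as ammonium climbs to roughly 20 mM, and then flattens, possibly because ammonia reacts with glucose in the silicone. Give each of your five media its own cell-free calibration, with three wells per time point, an evaporation correction and a fitted intercept. At the low doses, consumption of ammonium may still shift the feed during growth, so consider the nearly insensitive high-release silicone if your cultures can keep up with its faster feed. Calibrate whichever plate you use in those actual media, and choose the model only after recalculating the yields.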